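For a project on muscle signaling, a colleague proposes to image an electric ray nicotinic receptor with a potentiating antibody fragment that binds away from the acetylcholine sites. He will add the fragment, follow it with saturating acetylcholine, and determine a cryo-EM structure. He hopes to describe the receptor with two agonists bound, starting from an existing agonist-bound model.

A rushed model could claim two agonists where the map supports one. In α3β3γ2 GABAA receptors in nanodiscs, the potentiator α3NB83 also binds elsewhere, yet adding it first leaves a closed pocket without GABA density. Exclusion is likelier than poorly resolved binding, but unproven. There, giving 200 µM GABA before 5 to 7 µM nanobody yields density at both sites. Whether the ray receptor behaves similarly is unsettled, so he should compare its pockets at one threshold. I recommend adding acetylcholine before the fragment and retaining only ligands with convincing density.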